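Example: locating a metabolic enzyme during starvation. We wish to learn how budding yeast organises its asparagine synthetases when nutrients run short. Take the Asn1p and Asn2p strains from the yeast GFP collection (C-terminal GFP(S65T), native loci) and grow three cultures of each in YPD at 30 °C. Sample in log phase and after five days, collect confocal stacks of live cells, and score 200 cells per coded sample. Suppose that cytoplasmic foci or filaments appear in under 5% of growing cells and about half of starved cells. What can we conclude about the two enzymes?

Let's start with what changes. We have the same fusions, expressed from their native loci, going from almost entirely diffuse to assembled in half the cells.

Could GFP be doing the assembling? GFP(S65T) dimerises weakly, with a dissociation constant of roughly 100 µM, and attaching it to an oligomeric enzyme can multiply those contacts. But tens of thousands of copies in a yeast cell give us only a few micromolar. Asparagine synthetases of this family are also typically dimers, offering much less opportunity for cross-linking than a large oligomer. For the tag to explain our result, starvation would have to turn that feeble contact into the main force holding the structures together. Crowding and acidification could help, but many abundant proteins carrying the same tag stay diffuse in starved yeast. The tag could plausibly shift the size or frequency of assemblies, but it is unlikely to create the response.

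Could we be scoring dying cells? Five-day cultures contain some, and they autofluoresce. However, yeast grown in YPD are generally still largely viable at this age, and the broad glow of dead cells would hardly give discrete foci and filaments in half the population.

So we conclude that Asn1p and Asn2p, as seen through their GFP fusions, each move from a dispersed state into cytoplasmic foci or filaments as cultures exhaust their nutrients, and this probably reflects the enzymes' own behaviour. We haven't yet shown whether they share the same structures, or whether assembly changes their activity.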